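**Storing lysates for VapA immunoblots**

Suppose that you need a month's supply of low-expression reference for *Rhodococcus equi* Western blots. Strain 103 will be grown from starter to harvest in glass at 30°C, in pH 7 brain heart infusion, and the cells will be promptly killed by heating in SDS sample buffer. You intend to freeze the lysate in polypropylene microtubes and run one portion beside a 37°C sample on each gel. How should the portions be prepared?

1. **Grow and harvest as planned.** Growth is the stage at which the container can change expression. Certain disposable tubes turn on vapA in live *R. equi* at 30°C, and a strongly inducing polypropylene lot raises the transcript some 70-fold above glass. Plastic intended for growing a reference therefore needs testing against glass. This culture grows in glass throughout, where VapA protein stays undetectable at 30°C.

2. **Finish heating in sample buffer before dispensing.** Killed cells cannot make new VapA, so the storage tube has nothing to induce.

3. **Divide the lysate into ordinary polypropylene microtubes.** Make each portion enough for one gel, which avoids repeated thawing. These tubes need no special treatment or lot comparison, and glass vials would add no protection against induction.

4. **Label each portion with the strain, date, temperature and growth vessel.** The words "grown in glass" tell the next user why it is a sound baseline.

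5. **Freeze the portions in their plastic tubes.** For each blot, thaw one and load the same cell equivalent as for the 37°C sample, so that the lanes can be compared directly.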